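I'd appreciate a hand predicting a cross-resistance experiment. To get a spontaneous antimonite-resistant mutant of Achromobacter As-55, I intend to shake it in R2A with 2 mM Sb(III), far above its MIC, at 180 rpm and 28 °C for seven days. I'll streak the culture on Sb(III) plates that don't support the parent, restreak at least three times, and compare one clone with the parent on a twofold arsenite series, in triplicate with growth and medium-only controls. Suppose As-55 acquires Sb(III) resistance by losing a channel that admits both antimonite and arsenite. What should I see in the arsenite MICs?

At neutral pH, antimonite and arsenite are both uncharged trihydroxides, which is why one aquaglyceroporin-type channel can admit both. Losing it slows arsenite entry, so the cell's efflux can cope with a higher external concentration.

Could a week of selection yield a contaminant instead? It would have to both enter an aseptically handled flask and tolerate 2 mM Sb(III), whereas a large parent inoculum readily supplies loss-of-function mutants, so a descendant is much the likelier outcome.

Expect the mutant to grow at arsenite concentrations that stop the parent, giving a higher MIC, plausibly by one or a few twofold steps, depending on how much arsenite enters by other routes.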